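A marine biochemist would naturally assume that concentrating and desalting algal medium makes a secreted sugar polymer easier to detect. Yet the detecting enzymes can stay silent until chromatography separates it from its neighbours, possibly because other retained polymers inhibit them. Keeping your target is only half of a purification.

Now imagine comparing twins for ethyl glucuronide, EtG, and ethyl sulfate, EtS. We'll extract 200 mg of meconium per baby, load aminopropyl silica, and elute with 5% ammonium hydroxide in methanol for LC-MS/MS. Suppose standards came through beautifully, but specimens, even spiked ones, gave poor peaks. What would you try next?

Notice that the method would fail only when the target had company. Substances collected together reach the detector together, and one can obscure another. Our eluate is like that concentrated medium, with meconium components in place of the other polymers. Extracting more would add more interference, and we might still call one exposed twin negative.

The way out has to be known from experiment. Put the ammonia in acetonitrile, 5:95, and one millilitre brings off EtS while EtG and the interferences stay put. After that, a millilitre of 1% formic acid in methanol washes out interferences without taking EtG. Rinse with methanol, dry, and raise the acid to 3% to collect EtG in a final millilitre. Then evaporate your two fractions separately.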